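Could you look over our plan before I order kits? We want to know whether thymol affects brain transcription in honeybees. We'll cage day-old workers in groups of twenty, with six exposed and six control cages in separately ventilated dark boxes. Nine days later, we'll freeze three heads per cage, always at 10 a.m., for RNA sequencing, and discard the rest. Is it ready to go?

You're matching the animals by the calendar, with no record of how far each has matured. Since maturation runs unevenly, one group can end up with more advanced individuals by luck. If that's your exposed group, you'll blame thymol for their expression pattern, and the bodies that could have corrected you will be gone.

By day 8, same-aged workers have split into nurse-like and forager-like types, dark cages notwithstanding, and hundreds of brain genes can differ between them. So collect extra bees randomly, weigh bodies and guts, and score the hypopharyngeal glands blind. Keep each gutted abdomen unwashed at −80°C, then type it by cuticular hydrocarbons against nurses and foragers from your hives. Pick brains afterwards, with types balanced between treatments. Should thymol change the type frequencies, pick randomly instead and show results with and without adjustment.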